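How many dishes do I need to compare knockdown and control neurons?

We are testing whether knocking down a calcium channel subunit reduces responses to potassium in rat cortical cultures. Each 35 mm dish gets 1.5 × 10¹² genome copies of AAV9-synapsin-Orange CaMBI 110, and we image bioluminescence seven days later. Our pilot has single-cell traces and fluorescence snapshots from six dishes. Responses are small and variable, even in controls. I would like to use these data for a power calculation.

Best answer: Seven days of expression at that dose is what catches my eye. When Orange CaMBI 110 is overexpressed, it forms fluorescent puncta, and affected neurons barely luminesce and stop responding. A power calculation on this pilot could have you growing many extra dishes to measure a failed sensor.

Score your snapshots as diffuse or punctate with the traces and group labels hidden. If puncta are common, repeat the pilot as follows.

1. Book day 4 after transduction, since aggregation can be widespread by day 5. Stagger transductions so that reserve sessions also land on day 4.
2. Count punctate cells daily from day 3. The timing is only loosely established, so let those counts overrule the calendar.
3. Record when fluorescence is diffuse and a sister control dish brightens with about 30 mM final potassium.
4. Drop punctate cells by appearance, and report the fraction dropped from each group.

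Then average the responses within each dish, and calculate power from the variation among independent cultures and the smallest difference you care about.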